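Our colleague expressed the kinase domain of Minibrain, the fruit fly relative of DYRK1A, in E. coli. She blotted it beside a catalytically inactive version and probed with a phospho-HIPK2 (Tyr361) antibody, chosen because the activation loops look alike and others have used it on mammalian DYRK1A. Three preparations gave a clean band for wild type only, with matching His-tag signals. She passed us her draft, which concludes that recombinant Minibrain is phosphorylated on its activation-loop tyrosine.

This pattern arises whenever an active kinase phosphorylates itself on any tyrosine that the antibody can bind. Disabling catalysis removes all those phosphates together, so the inactive lane goes blank whether the antibody reads one site or several. Further preparations would repeat the ambiguity.

Her reasons for trusting the reagent do not close the gap. Despite the similar loops and its published use, it recognizes bacterially made DYRK1A even when Tyr321 is replaced by phenylalanine, probably through other phosphotyrosines. That evidence is qualitative, so she needs to check its behavior on Minibrain herself.

1. Change the activation-loop tyrosine to phenylalanine. This is the essential addition. Express the mutant alongside wild type and the inactive version under identical conditions.
2. Blot all three with her antibody, any alternative candidates, a general phosphotyrosine antibody and anti-His.
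3. Using the inactive lane as background, divide each corrected phospho-signal by its His signal. Skip lanes where His is barely detectable.
4. If the new mutant keeps the band, regard the antibody as not site-specific. Subtracting that band from wild type will not give occupancy, since the substitution can change kinase activity too.
5. If the band disappears, confirm that the mutant still carries phosphotyrosine elsewhere. If it does, the assignment is reasonable for this protein in bacteria. If it does not, she may simply have made a second dead enzyme.
6. Should the outcome remain unclear and the residue matter, map the phosphate by tandem mass spectrometry.

Her existing blots are good evidence that Minibrain folded into an active form. For now, the draft should read: "The phospho-HIPK2 (Tyr361) antibody detected wild-type but not inactive Minibrain at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." Any independent mapping belongs in a separate sentence with its own citation.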